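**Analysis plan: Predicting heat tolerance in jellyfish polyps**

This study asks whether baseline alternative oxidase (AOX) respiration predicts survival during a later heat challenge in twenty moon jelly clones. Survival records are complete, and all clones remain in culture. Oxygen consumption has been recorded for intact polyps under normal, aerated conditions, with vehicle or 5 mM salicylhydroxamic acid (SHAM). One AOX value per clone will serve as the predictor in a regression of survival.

We will define the predictor as rate(cyanide) − rate(cyanide + SHAM), which requires new, matched runs of vehicle, each inhibitor and both for every clone. Either inhibitor alone can sharply increase consumption in unstressed animals, so using vehicle minus SHAM could link survival to a drug side effect. Because evidence for this stimulation varies among laboratories, we will check each clone's single-inhibitor responses and report their direction and size. Any association with survival will be described as involving apparent AOX capacity, which depends on SHAM's specificity and does not measure baseline flux.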